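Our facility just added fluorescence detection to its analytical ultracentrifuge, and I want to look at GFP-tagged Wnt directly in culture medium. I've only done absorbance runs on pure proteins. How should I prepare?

Start with a pilot sedimentation velocity run to measure the medium's background. Serum albumin carries fluorescent bilirubin and gives a peak near 4 to 4.5 S that is easily mistaken for Wnt.

- Run your sample alongside matched parental medium and GFP spiked into that medium. Free GFP, near 2.5 to 3 S, also shows where cleaved tag would appear.
- Use fresh, phenol red-free medium, ideally low in riboflavin, with as little serum as secretion allows. Choose unheated serum, since inactivation at 56 °C can reduce Wnt3a's complex with its carrier, afamin. Clear the medium at 16,000 g for 10 minutes.
- Aim for roughly 1 to 50 nM GFP and include a threefold dilution. Add 0.1 mg/mL carrier protein to serum-free samples to limit adsorption.
- Ask the facility about compatible centerpieces and the calibration cell. You need no reference sector, so both sectors can hold samples.
- Equilibrate at 20 °C for at least an hour, set focus and gain at 3,000 rpm without saturating the detector, then run at 40,000 to 50,000 rpm. Watch for early signal loss, which suggests aggregates pelleting.
- Fit c(s) in SEDFIT with its fluorescence corrections, using the medium's measured density and viscosity. Expect a flat, nonsedimenting background from flavins.

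For GFP-Wnt3a, expect little monomer, the afamin complex near 7 S, and oligomers from about 9.5 S upward. These can make up half the peak area, more with heated serum, and appear to remain active. Other Wnts may differ.

Blot for GFP beforehand to confirm that the fusion is intact. If a peak's identity is uncertain, add anti-GFP antibody, which should shift GFP-containing species while leaving the albumin peak in place.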